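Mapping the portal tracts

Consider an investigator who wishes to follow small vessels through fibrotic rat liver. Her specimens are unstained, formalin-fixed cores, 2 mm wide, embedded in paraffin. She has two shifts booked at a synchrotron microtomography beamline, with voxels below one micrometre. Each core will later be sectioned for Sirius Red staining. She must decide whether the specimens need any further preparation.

The cores can be scanned in paraffin as they are. Weak contrast between tissue and wax is chiefly an obstacle on laboratory scanners, whose flux and coherence are limited. On those instruments, one first tries narrow cores, long exposures, drift correction and phase retrieval. Where liver still shows too little, freeze-drying fixed, unstained tissue reveals its microanatomy and allows later histology, at the price of shrinkage to roughly a third of its volume.

This investigator, however, has a synchrotron beam. Its intensity and coherence make faint boundaries visible through phase contrast, so drying would add distortion without a clear need.

She should mount each core rigidly, choose the energy and propagation distance with the beamline staff, and reconstruct with phase retrieval. Because outcomes are not uniform across facilities, she should confirm that small vessels can be followed through the first volume before running the remainder. She can then section and stain as usual, using vessels as landmarks to align slides with the scans.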